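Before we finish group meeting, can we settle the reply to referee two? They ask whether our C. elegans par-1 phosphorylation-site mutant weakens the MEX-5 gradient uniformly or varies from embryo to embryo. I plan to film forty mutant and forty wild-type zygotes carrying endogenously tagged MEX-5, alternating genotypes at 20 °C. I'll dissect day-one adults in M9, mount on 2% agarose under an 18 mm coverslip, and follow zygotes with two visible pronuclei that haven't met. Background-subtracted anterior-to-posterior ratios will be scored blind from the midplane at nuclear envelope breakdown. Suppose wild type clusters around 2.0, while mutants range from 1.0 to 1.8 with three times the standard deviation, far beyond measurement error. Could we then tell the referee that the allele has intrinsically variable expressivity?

The excess spread would be real, but calling it intrinsic requires that the preparation did not create it. Blind scoring and alternating genotypes at one temperature address observer bias and drift. Maternal age is matched, endogenous tagging avoids variable transgene dosage, and nuclear envelope breakdown fixes the stage. M9 could disturb very young embryos, but the eggshell and permeability barrier are normally complete by the time both pronuclei are visible.

The mount is harder to dismiss. An agarose pad and coverslip compress the egg by an amount that varies with pad thickness, liquid volume and embryo size. This is accepted because wild-type embryos polarize robustly despite it. Compression nevertheless changes cell geometry and cortical flow, and a weakened PAR-1 system may have lost the reserve that makes those changes harmless. These zygotes would be mounted before pronuclear meeting, leaving them compressed for minutes while the MEX-5 gradient is being actively sustained by phosphorylation and diffusion.

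A uniform defect that sensitizes embryos to uneven compression could therefore produce ratios from 1.0 to 1.8, just as intrinsic variability could. The tight wild-type distribution cannot distinguish these explanations, because both predict it. Alternating genotypes equalizes exposure to the mount without equalizing sensitivity, and more embryos would only measure the ambiguous spread more precisely. Mechanical sensitivity is only a risk for this allele, but it bears directly on the referee's question and is cheap to remove before filming begins.

The proposed result would thus support variability under these mounting conditions, but would not establish that it is intrinsic. That limit is clear, although whether compression actually contributes is unknown. Film both genotypes without compression, settled on a coated coverslip in a chamber deeper than the egg, and tell the referee that expressivity is intrinsically variable if the excess spread persists there.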